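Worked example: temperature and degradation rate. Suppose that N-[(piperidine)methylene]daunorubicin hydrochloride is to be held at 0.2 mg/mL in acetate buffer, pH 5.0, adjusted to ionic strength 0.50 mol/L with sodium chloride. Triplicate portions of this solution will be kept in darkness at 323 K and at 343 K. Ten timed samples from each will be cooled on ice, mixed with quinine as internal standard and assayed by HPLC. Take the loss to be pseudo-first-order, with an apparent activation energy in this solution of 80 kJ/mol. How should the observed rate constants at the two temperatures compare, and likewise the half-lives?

The solution contains acetate, and buffer species can catalyse hydrolysis as general acids or bases, so the observed rate constant may include a buffer term. That would matter if we wanted a buffer-independent constant or were comparing pH values across different buffers. Here the same solution is used at both temperatures, and the apparent activation energy of 80 kJ/mol already includes whatever acetate contributes. We can therefore apply the Arrhenius equation directly.

The ratio of the rate constants follows from

ln(k₃₄₃/k₃₂₃) = (Eₐ/R)(1/323 − 1/343).

With Eₐ = 80,000 J/mol and R = 8.314 J/(mol·K), Eₐ/R is 9,622 K. The difference in reciprocal temperatures is 1.805 × 10⁻⁴ K⁻¹. Their product is 1.737, so

k₃₄₃/k₃₂₃ = exp(1.737) ≈ 5.7.

For pseudo-first-order loss, the half-life is (ln 2)/k, so the half-lives stand in the inverse ratio, 1/5.7, or about 0.18. Their absolute values cannot be found from the activation energy alone. As an illustration, a half-life of 10 hours at 323 K would become about 1.8 hours at 343 K.

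At each temperature, plotting the natural logarithm of the drug-to-quinine peak area ratio against time should give a straight line of slope −k, with the warmer series falling more steeply. The observed rate constant at 343 K should be about 5.7 times that at 323 K, and the half-life about 18% as long.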